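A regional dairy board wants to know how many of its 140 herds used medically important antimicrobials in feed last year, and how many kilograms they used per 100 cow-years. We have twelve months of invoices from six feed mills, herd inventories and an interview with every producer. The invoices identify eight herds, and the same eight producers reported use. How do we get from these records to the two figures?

Start with how each record comes to exist. A drug can reach the trough in feed from a mill or as a premix sold by a veterinarian. Only the first route creates a mill invoice. An interview could capture either, but a producer may forget a brief outbreak treatment or not consider it medicated feed.

A herd supplied only by its veterinarian can therefore be negative in both sources, and that shared error looks like agreement. So:

Herds identified = the eight already found + herds found only in other records.

The second term could be about as large as the first. Evidence for that size is thin and local, so measure it instead of doubling the count. The missing route leaves its paperwork at the clinic, which leads to these steps.

1. Collect sales records and prescriptions from every practice serving all 140 herds, including handwritten prescriptions and older ones still valid. Ask producers specifically about outbreaks and clinic products added to feed or milk.
2. Link each prescription to a mill delivery, a veterinary sale or no purchase. Then link deliveries back, since some lack prescriptions.
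3. Count each herd with a purchase or reported use in any source. List unfilled prescriptions separately.
4. Calculate grams of drug = kg of feed × mg/kg ÷ 1000. Where quantity is missing, feed = animals × treatment days × daily intake. Default to 2% of body weight for total dry matter, 2 kg for calf feed, or 15 g of milk replacer powder per kg of body weight.
5. Confirm with producers that days mean treatment length, not prescription validity, and whether animals are those present or raised annually.
6. Prorate to the year, convert to kilograms, divide by cow-years and multiply by 100.
7. Compare sources using Lin's concordance coefficient and Bland–Altman plots, taking medically important drugs separately because ionophores dominate totals.

Purchases do not prove administration, and prescriptions miss drugs sold without one. Until the clinic records arrive, report "at least eight herds."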